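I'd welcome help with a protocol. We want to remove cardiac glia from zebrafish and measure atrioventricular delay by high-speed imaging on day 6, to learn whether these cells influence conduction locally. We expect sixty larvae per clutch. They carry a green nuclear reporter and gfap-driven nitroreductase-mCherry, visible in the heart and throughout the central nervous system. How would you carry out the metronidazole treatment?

You want a local lesion from a label that isn't local. In any such system, the damage falls wherever the label and enough activator coincide, so spreading the activator evenly gives away your remaining control over location.

For you, a standard bath would injure the nervous system too, and altered neural input could be misread as a local glial effect on conduction.

Put the metronidazole into the caudal vein instead. Given that way, it can kill heart cells while retinal cells with the same construct show no detectable depletion. Colleagues may object that the dose becomes too dilute, or that it will cross into the brain anyway. Neither rules it out: the heart is probably exposed before dilution is complete, and what reaches neural tissue may be sublethal.

Cardiac glia appear around day 4, so pilot one injection then against daily injections on days 3 to 5, each with matched vehicle. About eight larvae per group is a reasonable start. Count cardiac nuclei, measure retinal mCherry and look over the brain on day 6, then adopt the lowest exposure that depletes the heart.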